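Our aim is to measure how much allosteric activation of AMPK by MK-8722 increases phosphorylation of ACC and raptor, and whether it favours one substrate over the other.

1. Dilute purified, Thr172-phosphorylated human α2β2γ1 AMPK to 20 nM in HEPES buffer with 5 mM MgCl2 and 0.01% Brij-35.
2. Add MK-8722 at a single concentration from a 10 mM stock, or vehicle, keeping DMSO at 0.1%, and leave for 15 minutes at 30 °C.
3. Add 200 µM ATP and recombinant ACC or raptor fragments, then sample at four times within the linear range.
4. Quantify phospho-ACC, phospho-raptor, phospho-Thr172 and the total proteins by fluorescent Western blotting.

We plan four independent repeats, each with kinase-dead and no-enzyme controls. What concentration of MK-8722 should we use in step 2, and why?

A 10 mM stock at 0.1% DMSO allows up to 10 µM MK-8722. With only one concentration, I want the enzyme close to saturation, so that the result reflects the full effect on each substrate and is insensitive to small dosing errors. MK-8722 activates β2 complexes less potently than β1 complexes, and I would expect half-maximal activation somewhere in the tens of nanomolar.

That makes 100 nM look too low, especially as some of the compound will not remain free. The 20 nM enzyme could bind up to a fifth of it. The molecule is also hydrophobic, so some may stick to the tubes, and 0.01% Brij-35 is roughly 80 µM, around the point where micelles form and could take up more. Adding ATP and substrate then dilutes what remains. If the ACC and raptor fragments bind different amounts nonspecifically, unequal activation could even masquerade as substrate preference.

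Taking 50 nM as an illustrative midpoint, 1 µM gives about 95% of the maximal effect, but only about 80% if four fifths of the compound is unavailable. At 10 µM, the same loss still leaves about 98%. I prefer that margin.

Would the higher dose mislead in other ways? There are no cellular off-target pathways here, and the kinase-dead and no-enzyme controls address contaminating kinase activity. Protection of Thr172 from dephosphorylation should not contribute, because there is no added phosphatase or upstream kinase, and the blot would reveal a change anyway. The compound binds between the kinase domain and the β subunit, so 200 µM ATP should not compete it away. Aggregation is the remaining risk, although the detergent makes it less likely.

I would use 10 µM, and I am fairly confident that it will be saturating. Add the stock directly to the Brij-containing mixture with prompt mixing, since a concentrated aqueous intermediate could precipitate. Include the same concentration of compound, or vehicle, in the step 3 additions so that the reaction stays at 10 µM and 0.1% DMSO.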